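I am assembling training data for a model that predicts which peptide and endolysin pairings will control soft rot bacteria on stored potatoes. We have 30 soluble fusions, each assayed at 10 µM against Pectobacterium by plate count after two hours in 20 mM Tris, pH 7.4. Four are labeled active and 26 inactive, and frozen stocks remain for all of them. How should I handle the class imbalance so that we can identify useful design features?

Check the labels before rebalancing them. Some of your 26 negatives could kill strongly in HEPES at pH 7.4, in slightly more basic Tris, or after longer contact. A model trained now would learn what works in your particular assay, and resampling cannot correct that. The frequency of such hidden activity is not known, so measure it in your collection.

1. Reassay all 30, including the positives, in a factorial design of buffer (20 mM Tris or HEPES) and pH (7.4 or 8.0). Put your effort here, and do not let one family member represent its relatives. Water, pH 6.0 and pH 9.0 are optional extras.
2. Measure pH at the working temperature, normally 37°C, or cooler if your isolate requires it. Warming lowers Tris by roughly 0.03 units per degree, and the outermost pH values drift easily.
3. Use washed cells near 10^6 CFU/mL. Give each condition a control with a matching volume of storage buffer, and limit the salt added with the protein.
4. Collect viable counts from neutralized samples at 0, 1, 3, 6 and 12 hours. Absorbance is an unreliable shortcut.
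5. Store log10(control CFU/treated CFU) together with its buffer, pH and time. Treat colony-free plates as censored at the detection limit, and remove conditions that kill controls.
6. Run responders at 2.5 to 40 µM in their best usable condition, without assuming that killing rises with dose. Verify them in three independent cultures against a cutoff fixed in advance, such as one log.
7. Relabel the proteins as "conditionally active" or "no detectable killing in the tested conditions," and include the conditions as model inputs.

Predicting protection of potatoes requires separate data covering soil, salts, storage temperature, contact time and several strains. If the treatment liquid cannot be changed, assay in it directly and make the labels specific to that use.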